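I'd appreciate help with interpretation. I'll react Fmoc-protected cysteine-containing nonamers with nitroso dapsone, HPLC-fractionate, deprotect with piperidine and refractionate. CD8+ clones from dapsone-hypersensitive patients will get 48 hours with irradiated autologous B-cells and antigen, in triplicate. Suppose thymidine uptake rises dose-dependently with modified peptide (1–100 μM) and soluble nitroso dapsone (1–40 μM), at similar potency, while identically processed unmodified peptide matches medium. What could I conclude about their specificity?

Nitroso dapsone couples covalently to cysteine thiols, while Fmoc keeps the peptide's amino terminus from reacting. Two HPLC fractionations then separate the adduct from free drug. Thymidine uptake reports whether a clone recognises what the B-cells present, with your unmodified peptide controlling for sequence and processing.

Free drug could in principle mimic a peptide response, but the potencies argue strongly against it. Even 1% carryover would supply only 1 μM at your highest peptide dose, shifting the curve roughly a hundredfold relative to soluble nitroso dapsone. Matching its potency would require nearly equimolar contamination, which is implausible after two purifications. Breakdown would likewise have to be extensive, and hydrolysis would yield parent dapsone, generally a weaker stimulus, rather than regenerate the nitroso compound.

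You could conclude that these clones recognise the dapsone-modified peptide and that recognition depends on the modification. Their response to soluble nitroso dapsone is consistent with it forming similar adducts in culture. This supports hapten-specific CD8+ recognition, although it does not identify the peptides naturally modified in patients.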